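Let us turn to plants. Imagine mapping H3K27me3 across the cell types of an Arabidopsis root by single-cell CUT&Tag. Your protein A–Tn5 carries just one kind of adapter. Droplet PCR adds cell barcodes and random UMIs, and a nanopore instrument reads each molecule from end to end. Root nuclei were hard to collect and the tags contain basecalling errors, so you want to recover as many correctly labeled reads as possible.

Use the two ends of each read to proofread one another, expecting that most doubly tagged reads carry the same UMI twice. You might assume that two ends mean two random primers. But here each strand has complementary adapters, and it probably folds back so that its untagged end copies its own barcode and UMI. Calling those reads artifacts could waste about half your data.

Reverse-complement one tag, reconcile the cell barcodes, and put aside pairs that cannot be reconciled. Calculate the edit distance between the UMIs, then repeat with UMIs shuffled within cells. Choose a threshold that includes the near-zero peak but few shuffled pairs. Below it, build a consensus UMI, using base qualities to settle disagreements. Above it, keep the read and leave both UMIs alone. Keep singly tagged reads too, and collapse duplicates by cell and insertion positions.

Should this hold in a plant? It ought to, because it depends on the adapters. Still, the rough expectation of 80 percent comes from mammalian material on one platform, so check your own histogram.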